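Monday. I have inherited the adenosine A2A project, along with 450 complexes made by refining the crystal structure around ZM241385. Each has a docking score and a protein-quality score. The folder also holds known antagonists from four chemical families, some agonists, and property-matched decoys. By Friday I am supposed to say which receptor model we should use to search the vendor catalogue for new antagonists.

These complexes come from repeatedly docking one ligand and letting the pocket adjust, so each is a mould of one pose. We will screen with the mould empty. My instinct is to demand low RMSD and the Asn253 hydrogen bonds, but that tells me little about what else will fit. A flipped ligand might leave the best cavity, while a faithful one might leave something worse than the crystal.

So I need variety, followed by a test. I'll shortlist about 25 on the equally weighted sum of both normalized scores, whatever their poses. I'll encode each one's interactions by residue and type as a fingerprint, then cluster hierarchically on Jaccard distance (1 − shared/present in either), cutting near 0.6. Every cluster's best scorer goes forward, even if it is the only member.

Then I'll dock the known compounds into those models and the crystal, and compare early antagonist recovery against decoys and against agonists, family by family. Support for this approach is narrow, so I'll reserve some antagonists for confirmation. Friday's answer may be the crystal.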